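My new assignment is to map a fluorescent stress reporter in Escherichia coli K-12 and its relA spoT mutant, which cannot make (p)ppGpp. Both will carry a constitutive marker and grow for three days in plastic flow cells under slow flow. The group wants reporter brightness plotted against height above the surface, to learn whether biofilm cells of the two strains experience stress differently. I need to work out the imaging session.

The obvious approach is to outline every fluorescent object and call the result a biofilm expression map. That assumes everything in view belongs to a biofilm. In three-day flow cells that have been flushed, such mutants of some E. coli strains leave just residual aggregates, often with filaments or dead-staining cells. If those are loose, I would be comparing a biofilm with passing or settled cells. Washing hard first is no guarantee either, since they could be a delicate biofilm and I would lose the cells I wanted.

I will first confirm that the mutant grows in a flask of the same medium and that complementation brings biofilm back. SYTO 9 and propidium iodide (1:5) will show me dead cells and filaments, but I will use them in sister channels so that they do not obscure the reporter. A dead stain will not tell me whether a cell is attached.

The essential part is seeing the same fields twice. With the pump still at the growth rate, I will save positions for both strains and collect a short time-lapse and a z-stack at each. Then I will give every channel the same flush, well above the growth flow but mild enough to leave the parent's structures standing. I will write down its rate in ml/h and its length, and repeat the stacks.

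From the constitutive marker I can calculate mutant biomass over parent biomass before and after. If that ratio is nearly steady, I can drop the flush in future. If it falls, I will report both values with both maps.

The paired images also let me sort the objects. Drifters are unattached. Stationary clumps that disappear are easily dislodged, whether they were settled or weakly held. The rest are retained aggregates. I will take reporter intensities from the first stacks, plot those three groups separately, and title the mutant panel "residual aggregates".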